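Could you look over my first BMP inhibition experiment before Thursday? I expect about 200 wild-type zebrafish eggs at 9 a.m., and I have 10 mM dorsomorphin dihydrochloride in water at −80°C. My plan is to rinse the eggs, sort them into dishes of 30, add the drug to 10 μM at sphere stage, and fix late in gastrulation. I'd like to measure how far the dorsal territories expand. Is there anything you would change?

I would dechorionate before dosing. Intact embryos reportedly dorsalize much less under your conditions, so your plan could understate the expansion. That rests on one lab's unquantified experience, which you can check by adding intact drug and control dishes.

Before noon, coat your dishes thinly with 1% agarose in E3.

At noon, put the embryos, including controls and spares, in 0.5 mg/mL pronase. As soon as the first chorions collapse on swirling, wash three times with E3. Keep them underwater from then on, and use a wide, fire-polished glass pipette.

At about 1 p.m., when they reach sphere, move 30 into 5 mL of E3 containing 5 μL of stock. Controls get 5 μL of water. Incubate in darkness at 28°C.

At 85% epiboly, fix in 4% paraformaldehyde overnight at 4°C, leaving a few siblings alive. Those should be elongated at early somite stages and have tail defects on Friday.

The dorsalization should be moderate. If it is faint, verify that the chorions were off before you consider more drug, since higher doses invite off-target effects.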